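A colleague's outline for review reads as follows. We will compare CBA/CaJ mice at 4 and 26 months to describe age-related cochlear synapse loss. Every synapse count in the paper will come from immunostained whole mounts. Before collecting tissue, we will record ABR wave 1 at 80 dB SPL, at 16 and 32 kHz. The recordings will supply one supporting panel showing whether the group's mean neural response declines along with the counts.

The recording level suits this purpose. Level becomes important when wave 1 is used to predict counts across mice of mixed ages and noise histories, or when the ABR is ranked against an envelope following response. In those jobs, 60 dB SPL predicts broad loss better, and using only 80 dB makes the ABR look less capable than it is.

Here the microscope supplies every count. The physiology only has to follow broad loss between two groups, and the usual 80 dB amplitude does that. A smaller prediction error would change none of your counts, because you are not predicting any.

Use 5 ms tone pips and collect 512 artifact-free trials per average. Hold temperature and electrode positions steady across ages, and have the peaks scored blind. Plot mean amplitude with confidence intervals at each frequency, treating the mouse as the unit of analysis, and describe the panel as a functional accompaniment to the histology.

I approve the plan at 80 dB SPL, with no additional recordings.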